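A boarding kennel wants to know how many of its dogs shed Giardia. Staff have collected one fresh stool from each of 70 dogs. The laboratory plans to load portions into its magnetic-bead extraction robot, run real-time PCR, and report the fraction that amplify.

Fecal inhibitors can accompany DNA through bead extraction. Each cycle of delay halves the apparent target, so light infections vanish. Chloroform:methanol dissolves lipids but little DNA, so wash before lysis. In a fume hood, vortex 100 mg of stool with 1 mL of 2:1 chloroform:methanol, centrifuge, discard both liquids, dry all solids at 40°C, and extract them. Expect roughly three cycles less delay in cat feces. Dogs need a pilot: adopt the wash if spiked control DNA is less delayed and known positives amplify at least as early as without it.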